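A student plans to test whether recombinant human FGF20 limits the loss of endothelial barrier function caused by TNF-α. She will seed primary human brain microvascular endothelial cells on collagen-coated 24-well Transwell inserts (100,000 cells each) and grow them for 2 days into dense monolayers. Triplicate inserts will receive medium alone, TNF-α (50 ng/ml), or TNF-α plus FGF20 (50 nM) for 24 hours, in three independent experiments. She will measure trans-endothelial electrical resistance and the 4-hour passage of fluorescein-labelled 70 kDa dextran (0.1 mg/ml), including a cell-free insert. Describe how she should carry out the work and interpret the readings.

I first wonder whether these readings could reflect cell coverage, since TNF-α can kill cells and FGF20 can promote growth. However, 100,000 cells on about 0.33 cm² is ample for confluence, leaving little room for proliferation to improve coverage in 24 hours. Human endothelial cells also generally survive TNF-α alone because it induces protective NF-κB signalling. Death would have to leave persistent holes to dominate, and junctional loosening is likelier. Staining nuclei and VE-cadherin on the finished inserts would confirm coverage.

I would have her check for confluence and stable resistance on day 2, then add treatments in matched medium. She should measure resistance before treatment and at 24 hours, keeping temperature and electrode position constant, subtracting the coated cell-free insert and multiplying by membrane area. These cultures often give only tens of Ω·cm², so each insert's own baseline is useful.

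Next she should add dextran above, keeping fluid levels equal (typically 100 µl above and 600 µl below), incubate for four hours in the dark, and read the lower medium against a standard curve. Untreated monolayers should pass far less than the cell-free insert. Apparent permeability is the amount transferred divided by time, area and starting concentration, provided only a small fraction crosses.

The plan is sound. I expect TNF-α to lower resistance and increase dextran passage. If FGF20 moves both towards the medium-only values across the three experiments, she can conclude that it limits TNF-α-induced barrier loss in this model.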